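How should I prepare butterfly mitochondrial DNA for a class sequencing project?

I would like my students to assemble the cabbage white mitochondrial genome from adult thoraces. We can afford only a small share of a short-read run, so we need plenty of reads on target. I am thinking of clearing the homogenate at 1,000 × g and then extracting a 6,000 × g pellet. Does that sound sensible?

Plan on sequencing a 13,000 × g pellet instead. In thoraces of another lepidopteran, Ostrinia nubilalis, your proposed pellet is rich in nuclear DNA, and spinning its supernatant at 13,000 × g gives a mitochondrial-to-nuclear ratio hundreds of times greater.

Homogenize three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Clear at 1,000 × g and halve the liquid. Spin one half at 6,000 × g and pellet its supernatant at 13,000 × g. Send the other straight to 13,000 × g, since the extra spin's benefit is unproven. Use 10 minutes at 4 °C throughout, and freeze all the pellets in case butterflies need other forces.

Measure DNA yields and run qPCR for a mitochondrial and a single-copy nuclear gene. A larger Ct(nuclear) − Ct(mitochondrial) means a better ratio. If the extra spin wins and leaves enough for a library, teach that version. If it loses too much mitochondrial DNA, try it slower first. If it gains nothing, have the class go directly to 13,000 × g.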